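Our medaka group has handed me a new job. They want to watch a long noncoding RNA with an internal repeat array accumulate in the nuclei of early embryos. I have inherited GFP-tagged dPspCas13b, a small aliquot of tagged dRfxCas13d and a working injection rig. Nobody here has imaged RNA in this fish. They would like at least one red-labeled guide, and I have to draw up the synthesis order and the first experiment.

My biggest decision is where the chemistry goes. I would protect both ends of a Cas9 guide, but Cas13 has to recognize its direct repeat. In zebrafish, Cy3 on that end can stop dPspCas13b from labeling, perhaps through altered folding or binding, whereas modifying the spacer end improves the image. The repeat warning has little evidence behind it, and medaka needs its own test, but I will start with native repeats.

First, I will identify each free spacer end. PspCas13b has its spacer ahead of the repeat, so I modify the 5′ end. RfxCas13d has it after the repeat, so I modify the 3′ end.

Second, I will write the order. The red guide will be 5′-Cy3-spacer-repeat-3′-OH for PspCas13b, with 2′-O-methyl phosphorothioate (MS) optional on the first three nucleotides. The RfxCas13d guide gets MS on its final three spacer nucleotides. Both requests will explicitly forbid changes to the repeat.

Third, I will ask for an ordinary support. Cy3 can be coupled as the last phosphoramidite, followed by mild deprotection, or attached as an NHS ester to a 5′ amino linker. HPLC purification follows either route.

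Fourth, I will preassemble roughly 5.6 µM dPspCas13b with 8.4 µM guide and inject about 1 nL at the one-cell stage. Those are zebrafish amounts, so they are only a starting point. Any reporter plasmid goes in at 50 ng/µL.

Fifth, I will titrate for signal-to-noise. A third as much guide may suffice. More dPspCas13b tends to add background, while more dRfxCas13d can help.

Finally, I will run sibling embryos with unmodified and non-targeting guides. I will score nuclear GFP puncta, skip the big nucleolar clumps and confirm the spots by single-molecule FISH. Red fluorescence tells me only that the guide arrived, and cytoplasmic red dots may be nonspecific. I will not give up on either protein before trying its spacer-modified guide.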